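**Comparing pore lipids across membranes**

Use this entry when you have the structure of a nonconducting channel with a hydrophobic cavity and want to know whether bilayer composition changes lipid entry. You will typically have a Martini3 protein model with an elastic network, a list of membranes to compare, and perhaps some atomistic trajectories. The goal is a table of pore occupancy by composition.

1. Build every composition twice, with a wet and a dry pore and otherwise identical settings. This step matters most. A pore that dewets atomistically can stay hydrated under an elastic network, and drying can sharply increase lipid entry while removing a composition effect.

2. In the dry systems, remove cavity water and apply V = ½k(R − r)² for r < R, and zero elsewhere. Here r is distance from the cavity centre, defined by a ring of pore-lining backbone beads. Restrain only water, so lipids remain free to enter.

3. Tune R and k in short runs until the cavity alone stays dry. A radius of 1.1 nm suits BK, but cavities vary.

4. In GROMACS, choose a spherical flat-bottomed position restraint with a negative radius, and place every water's reference coordinates at the centre. Because the sphere stays put, add backbone restraints of about 1 kJ/mol/nm² to both conditions and check alignment.

5. Sample tens of microseconds per condition, preferably over independent builds, which provide error bars.

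6. Count water, headgroup beads, tail beads and distinct lipids, since a few headgroups in water do not establish block. For BK, use a cylinder of 1 nm radius running 2 nm from the innermost filter residue toward the cytoplasm.

7. Multiply beads by about four to estimate waters or lipid heavy atoms, so that you can identify states against atomistic data.

8. Report the composition difference for each condition, tentatively calling wet an intermediate and dry fully closed. Before invoking charge, include the neutral host lipid alone, such as pure POPE for POPE:POPS.

Support comes from one channel and one network, without replication, so measure hydration yourself. Forced drying gives neither the frequency of dewetting nor the protein's rearrangements. Skip it for pores known to stay hydrated.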